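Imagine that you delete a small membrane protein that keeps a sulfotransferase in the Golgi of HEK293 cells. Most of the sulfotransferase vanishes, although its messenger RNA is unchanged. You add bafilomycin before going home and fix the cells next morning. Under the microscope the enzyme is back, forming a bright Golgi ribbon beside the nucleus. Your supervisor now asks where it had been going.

That picture cannot tell you. The pump you inhibited acidifies the Golgi and endosomes as well as lysosomes, and after many hours cargo can apparently get stuck at the starting point. We infer this from localization rather than transport rates, and cell lines differ.

So put the bafilomycin away and grow four cultures, two normal and two deleted. Give one of each pair E64d, leupeptin and pepstatin A for 24 hours, leaving its companion alone. Purify lysosomes from all four, and make sure that Golgi and ER have not come along.

Now blot, preferably for a tag on the cytosolic tail, and scale the signals to a lysosomal membrane protein. Keep the small bands and expose generously. Lysosomes can eat the luminal portion, destroying the epitope you stained while leaving a stub in the membrane.

More enzyme plus fragments in the mutant argues for delivery. Why bother with inhibitors, then? Because a busy lysosome can look empty! Slowing its proteases lets you catch what arrives. They don't reveal the protein in every line, however, so a blank lane still cannot rule lysosomes out.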